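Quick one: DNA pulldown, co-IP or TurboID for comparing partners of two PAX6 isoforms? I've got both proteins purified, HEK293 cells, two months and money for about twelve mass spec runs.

I'd use DNA pulldown. You already have both proteins, can control their amounts exactly, and should finish comfortably within two months.

The catch is that, if these are canonical PAX6 and PAX6(5a), their paired domains prefer different sequences, so a single probe could make different occupancy look like different partners. Use a biotinylated fragment carrying both P6CON and 5aCON sites, and adjust inputs until a blot shows equal bound PAX6 after the final wash. Too much factor can sometimes reduce partner recovery, so first titrate each isoform through the full pulldown, blotting for a shared partner if you know one, and match where neither is past its peak.

Start with 50 µL of streptavidin beads, 10 pmol of DNA, twofold steps from about 3 to 50 pmol of protein and 0.5 to 1 mg of HEK293 nuclear extract, binding and washing at 100 to 150 mM salt. Spend the twelve runs on four replicates each of the two isoforms and DNA without added PAX6, using independent extracts and label-free quantification. Optimize by blot and silver stain first, and finish with detergent-free washes before digestion.

TurboID is better if transient contacts or neighbors on chromatin are the main interest, but cloning and matching expression could take half your time. Tagged co-IP is my fallback if you can't equalize DNA binding, though it favors stable complexes. With any of these, HEK293 cells may lack eye or neural partners.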